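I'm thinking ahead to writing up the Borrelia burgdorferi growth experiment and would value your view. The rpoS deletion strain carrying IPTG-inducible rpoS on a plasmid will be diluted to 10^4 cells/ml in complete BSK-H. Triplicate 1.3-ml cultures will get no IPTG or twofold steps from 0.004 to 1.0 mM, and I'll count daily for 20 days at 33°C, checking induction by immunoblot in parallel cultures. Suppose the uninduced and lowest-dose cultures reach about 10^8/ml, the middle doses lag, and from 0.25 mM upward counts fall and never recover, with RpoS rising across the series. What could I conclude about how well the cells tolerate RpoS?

Let's put the uninduced tube beside the 0.25 mM tube and ask what differs. Strain, plasmid, medium and inoculum are shared, so their effects should cancel. Two things change together, RpoS and IPTG, and the uninduced tube cannot cancel an effect of the inducer.

Could IPTG itself do this? We would need it to slow growth at tens of micromolar and kill at 0.25 mM. Yet IPTG is routinely used at around 1 mM to regulate genes in B. burgdorferi without appreciably affecting growth, including to keep conditional mutants alive. Killing at a quarter of that dose is very unlikely. An empty-vector strain at 1 mM would document the point, but we would expect it to grow normally.

Now let's compare the counted cultures with the blotted ones. At 10^4 cells/ml we have only 13,000 cells per tube, too few for an ordinary immunoblot, so the parallel cultures will presumably be denser or much larger. RpoS per cell might differ somewhat between the two. That limits how exactly we can assign a lethal amount of protein, but it is unlikely to scramble the order of the doses. Similarly, direct counts below the inoculum are near the detection limit, so we should not read much into the rate of decline. That imprecision cannot explain a gap of at least four logs with no recovery in 20 days.

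We can conclude that the cells tolerate RpoS only within limits: low levels permit growth to full density, intermediate levels delay it, and induction at 0.25 mM IPTG or above prevents growth and is apparently lethal. We should report that threshold as specific to this construct in BSK-H at 33°C. The experiment leaves open how excess RpoS does the harm and how these levels compare with natural induction, but dose-dependent RpoS toxicity is the sound reading.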